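Dear student,

A reciprocal pull-down is meant to verify that two proteins share a complex: you capture each in turn and look for the other. In membrane complexes, genuine partners often pass just one way round, perhaps because the antibody can't reach its tag. Insist on both and your complex loses real members.

A glycopeptide library is meant to catalogue the sugar-bearing peptides identified by a mass spectrometer. One default workflow exports only sugars found in a standard database, so others vanish however many runs you add. Both procedures confuse meeting a convention with being real. Now consider your proposal.

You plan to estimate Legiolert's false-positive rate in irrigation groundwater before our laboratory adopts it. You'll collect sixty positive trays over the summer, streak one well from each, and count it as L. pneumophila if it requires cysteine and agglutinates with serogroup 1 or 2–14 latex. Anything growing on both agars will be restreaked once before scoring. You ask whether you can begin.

Your scoring gives two expected traits the final word, and wherever rejects get no independent hearing, unusual true cases disappear among them. The cysteine plate is your reverse pull-down, and the latex panel your approved list. Each real isolate they refuse would be charged to Legiolert, inflating its false-positive rate.

What neither comparison could tell you is that the two tests can fail together. Some L. pneumophila grow slowly and thinly without cysteine and react with neither latex reagent. Nobody knows why, and the growth persists on fresh agar, so restreaking won't decide it.

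Before starting, add a category of "presumptive L. pneumophila, identification pending" for typical colonies behaving this way. Resolve them by mip qPCR or duplicate MALDI-MS with at least one score above 2.00. If a well doesn't confirm, test other positive wells and any positive dilution trays. Score a false positive only when those also fail species-level identification.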